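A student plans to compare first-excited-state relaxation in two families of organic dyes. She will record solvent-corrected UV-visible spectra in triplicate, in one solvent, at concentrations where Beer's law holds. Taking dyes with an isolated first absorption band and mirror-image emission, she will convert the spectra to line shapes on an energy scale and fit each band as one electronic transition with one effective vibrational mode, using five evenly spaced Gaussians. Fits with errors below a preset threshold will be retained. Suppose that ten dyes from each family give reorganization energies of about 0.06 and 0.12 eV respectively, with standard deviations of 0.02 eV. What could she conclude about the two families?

For a typical effective mode of roughly 0.17 eV, these energies imply Huang-Rhys factors of about 0.35 and 0.7, which are also the intensities of the first sideband relative to the origin. Five Gaussians capture over 99% of either progression.

A higher electronic state could inflate those sidebands, but to create this gap it would need to contribute roughly a third of the origin's intensity, at the right spacing, throughout one family. That absorption would have no counterpart in emission, so her isolated, mirror-image bands make it unlikely.

Slow torsions and solvent motion mostly enter the Gaussian widths. They could add a comparable amount to the total relaxation, but they leave the sideband ratios largely intact, so they limit the scope of her comparison without undermining it.

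The 0.06 eV gap is nearly seven times its standard error of about 0.009 eV. She can conclude that, among the dyes meeting her criteria in this solvent, the second family has about twice the reorganization energy in the fitted vibration. Its first excited state is more strongly coupled to that vibration, indicating a larger change in bond geometry on excitation if the mode frequencies are similar.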